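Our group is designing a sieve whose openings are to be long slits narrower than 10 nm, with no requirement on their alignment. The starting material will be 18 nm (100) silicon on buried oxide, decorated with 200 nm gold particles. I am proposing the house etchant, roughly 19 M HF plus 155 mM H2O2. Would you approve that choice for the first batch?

The openings you want are slits, and that settles the choice of etchant. On this film, 200 nm gold in your house mixture travels laterally and leaves cuts below 10 nm in width, with lengths reaching several micrometers. Such travel is a defect when a design calls for round holes. In that case, plentiful HF is not enough, and the peroxide has to fall to around 20 mM. For your sieve, the lateral cutting makes exactly the feature you need.

Prepare the etchant just before use, observing every HF precaution, because a minor skin splash at this concentration can be lethal. Tape the back of each chip and cover the gold-bearing face with a drop. A reasonable starting point is 20 µL for a 5 × 7.5 mm piece, left for one minute. Rinse and dry, then take SEM images spanning several micrometers to record slit length and coverage, along with closer views for width.

I would approve the first batch with the house etchant unchanged.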